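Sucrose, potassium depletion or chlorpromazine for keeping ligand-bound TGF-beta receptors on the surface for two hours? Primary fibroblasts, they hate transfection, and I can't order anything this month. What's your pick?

I'd pick potassium depletion. It uses shelf salts and is reversible, whereas two hours in sucrose strongly activates stress kinases, and chlorpromazine has a narrow window before primary cells round up.

Make 20 mM HEPES, 140 mM NaCl, 1 mM CaCl2, 1 mM MgCl2 and 1 g/L glucose, adjusted to pH 7.4 with NaOH, never KOH. Rinse the cells, shock for five minutes at 37°C in buffer diluted 1:1 with water, wash three times, and leave in full-strength buffer for 30 minutes. Add TGF-beta, typically 2 to 5 ng/mL, in the same buffer with 0.1% BSA. Treat controls identically with 10 mM KCl included, and avoid standard PBS or medium, since potassium releases the block.

TGF-beta receptors also enter through caveolae, so retention may be incomplete. Check at zero and two hours by surface biotinylation or staining, measure total receptor alongside, and confirm the block with labelled transferrin if you have it. If receptors still escape, try adding borrowed nystatin at 25 µg/mL.

Pilot this on nearly confluent cells, ideally on collagen. If they lift, skip the shock and deplete for longer, or fall back on 0.45 M sucrose. If you only need surface binding, with no signalling readout, two hours at 4°C beats all three.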